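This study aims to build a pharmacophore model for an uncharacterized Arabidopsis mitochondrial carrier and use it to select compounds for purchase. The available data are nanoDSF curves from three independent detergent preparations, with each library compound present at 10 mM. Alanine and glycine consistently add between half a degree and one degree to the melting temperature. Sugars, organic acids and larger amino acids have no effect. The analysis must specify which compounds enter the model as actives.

Neither hit will enter the model until it proves selective for this protein. At 10 mM, both can stabilize mitochondrial carriers nonspecifically by about 0.5–1°C, so consistency, chemical resemblance and inactive neighbors cannot establish recognition. We will test both at 10 and 50 mM on the target and on phosphate, oxoglutarate and ADP/ATP carriers under matched conditions, subtracting each protein's compound-free melting temperature. Only a target shift clearly exceeding those of the other carriers will qualify. If neither qualifies, we will postpone modeling and screen more metabolites.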